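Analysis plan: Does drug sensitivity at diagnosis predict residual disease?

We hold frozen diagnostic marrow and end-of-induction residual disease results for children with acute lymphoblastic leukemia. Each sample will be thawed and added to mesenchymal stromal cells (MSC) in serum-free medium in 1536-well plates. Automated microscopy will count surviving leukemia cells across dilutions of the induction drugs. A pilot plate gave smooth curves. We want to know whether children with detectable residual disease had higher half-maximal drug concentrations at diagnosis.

Most people would suspend the blasts in fresh medium, fit every curve, and compare the groups. However, leukemia cells added this way can detach the stroma, forming mixed clumps that software cannot segment. The resulting potency estimates could hide or distort an association with residual disease. A clean pilot offers little assurance, because aliquots from one patient can behave differently. We will therefore use MSC-conditioned medium for every sample.

1. Six days before thawing, we will seed separate MSC dishes in growth medium.
2. Three days before thawing, at about 70% confluence, we will rinse them with PBS and switch to serum-free screening medium.
3. One day before thawing, we will seed 900 washed MSC per well in 4 µL of fresh screening medium.
4. On thawing day, we will centrifuge the medium from the dishes and immediately suspend the blasts in the undiluted supernatant at 2.5 million per mL.
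5. We will gently add 2 µL per well without removing anything, giving 5,000 blasts and one third conditioned medium.
6. We will dose in minimal volume after 24 hours and image 72 hours later.

A reviewer blinded to outcome will inspect coculture wells for holes and clumps before dosing and at readout, and check vehicle wells for low MSC counts and scattered replicates. Stroma-only wells stay intact and cannot reveal this failure. Screens with strong detachment will be repeated, and unrecoverable samples will be reported by outcome group.

Evidence for the benefit is limited to one immortalized MSC line, and some failures remain. We will first run several samples in both media. Where both layers hold, final viability and potency should agree about as well as independent repeats.

Finally, we will compare log half-maximal concentrations from accepted screens between outcome groups, treating out-of-range estimates as censored and correcting for the number of drugs tested.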